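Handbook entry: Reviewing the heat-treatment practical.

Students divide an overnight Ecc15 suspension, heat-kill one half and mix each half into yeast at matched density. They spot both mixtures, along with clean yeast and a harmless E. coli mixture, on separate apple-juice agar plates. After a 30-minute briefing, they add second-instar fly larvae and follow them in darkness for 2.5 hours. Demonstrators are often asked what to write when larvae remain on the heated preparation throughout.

Accept the ordinary reading, that heat-killed Ecc15 caused no rapid departure under these conditions, once the routine checks below are complete.

1. Keep the plates and schedule as written. Staying is misleading on plain agar or agarose, where even live Ecc15 fails to repel, apparently because yeast paste alone cannot restart its metabolism. Here the patches spend half an hour on apple-juice agar, which supports the response, so no repeat on another surface is needed.
2. Plot the fraction of larvae off the food against time for each plate. Fractions allow comparison between plates that received different numbers of animals.
3. Compare the heated preparation with the live one. Departure from live Ecc15 shows that this culture was effective and these larvae could respond.
4. Confirm that larvae stayed on clean yeast and E. coli. These plates show how much wandering to expect anyway.
5. Combine three independent sessions and state the conclusion narrowly. Loss of avoidance after heating fits a need for living bacteria, but it does not identify the cue.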